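Can an instrument report a molecule that was never in the tube? In electrospray mass spectrometry, bacterial surfactants with a single sugar can register faintly as two-sugar versions, probably because sugar freed during ionisation sticks to intact molecules. Whenever detection involves chemistry, a minor form may be the method's own work.

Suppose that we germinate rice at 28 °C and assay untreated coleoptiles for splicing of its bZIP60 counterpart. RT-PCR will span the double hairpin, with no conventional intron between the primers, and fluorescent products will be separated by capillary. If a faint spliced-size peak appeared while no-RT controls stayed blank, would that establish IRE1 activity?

It would not, because amplification could reshape the dominant species just as ionisation does. Unspliced Arabidopsis bZIP60 produces such a peak during PCR, probably through its hairpins, so suspect an overestimate in rice too. No-RT controls lack the template needed to reveal it. A separate chromatographic peak can vindicate a surfactant, but PCR products arise before separation, so a different test is needed.

1. Amplify rice genomic DNA in replicate beside the samples, matching unspliced input, primers and cycling.
2. Subtract any spliced-size signal that it gives.
3. Check linearity by dilution. If the unspliced peak saturates, report corrected copies from a spliced RNA standard curve.
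4. Report samples within three standard deviations of background as "no splicing detected above background".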